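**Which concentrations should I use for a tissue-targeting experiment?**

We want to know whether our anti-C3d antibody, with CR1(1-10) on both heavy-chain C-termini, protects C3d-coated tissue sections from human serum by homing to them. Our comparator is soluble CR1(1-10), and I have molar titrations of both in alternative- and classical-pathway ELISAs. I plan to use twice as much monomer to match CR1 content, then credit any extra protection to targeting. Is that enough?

**Best answer:** No, because matching CR1 content does not match inhibitory activity. This format can be about 6 to 12 times as potent per mole as monomer in the alternative pathway, probably because its tethered units bind neighboring C3b molecules. Classical-pathway potency is only about doubled. Your design could therefore credit targeting with a three- to sixfold advantage that comes from valency.

Calculate R = IC50(monomer)/IC50(fusion) separately for each ELISA, using moles of intact protein on the same plate at identical serum dilution. Establish which pathway drives deposition on your sections. Then center the monomer titration on R times the fusion concentration, using that pathway's R. If both pathways contribute, no single multiplier matches both, so test them separately.

For the targeting claim itself, include an untargeted bivalent Fc fusion, which retains the paired units, and a single-CR1 anti-C3d fusion, which retains only the homing. The parent antibody alone should not inhibit. Measure C3d binding separately too. The avidity explanation is inferred, and a large R alone cannot demonstrate targeting.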